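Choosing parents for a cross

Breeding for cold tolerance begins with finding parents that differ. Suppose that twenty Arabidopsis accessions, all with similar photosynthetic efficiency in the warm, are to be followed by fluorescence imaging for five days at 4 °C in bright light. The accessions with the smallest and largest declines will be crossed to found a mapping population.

The ranking is useful only if the decline comes from the treatment. Dense sampling seems attractive, yet saturating pulses given more often than hourly can substantially inhibit chilled plants while adding hardly any light. Parents might then be chosen partly for tolerating measurement. Begin with readings 60 minutes apart, and limit daytime dark relaxation to about two minutes, as longer periods can also cause stress. Because this threshold rests on slight evidence, include equally chilled and lit plants measured only before dawn. Widen the interval if the hourly plants have lower morning Fv/Fm.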